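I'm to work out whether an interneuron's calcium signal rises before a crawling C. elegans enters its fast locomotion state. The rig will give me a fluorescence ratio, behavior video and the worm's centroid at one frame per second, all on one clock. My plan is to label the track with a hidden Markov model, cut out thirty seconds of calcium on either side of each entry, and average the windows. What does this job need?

Every window hangs on a switch time, so segmentation comes first. My default would be Gaussian emissions, but practical experience with such tracks says those give states only seconds long. Each calcium window would then span several switches. I'll use Student's t with three degrees of freedom, which gives bouts of a minute or two.

My features x will be speed, acceleration magnitude and sideways acceleration, each transformed by asinh with a scale of 1 µm/s or 1 µm/s². I'll set r = 1 when successive velocities have a negative dot product. Each state's emission is proportional to pʳ(1−p)¹⁻ʳ|C|^(−1/2)(1+q)^(−3), where q = (x−μ)ᵀC⁻¹(x−μ), μ is its mean and p is its reversal probability. While iterating forward-backward, I'll pool the covariance C and fix the switching probability at 1/86,400 per frame.

This could smooth over real pauses and reversals that matter to my neuron. I'll therefore fit Gaussians with identical settings and watch video at both sets of switches. If the brief states are real behaviors, I'll adjust the penalty or add states. If only the Gaussian fit fragments without matching behavior, I'll align calcium to the t switches.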